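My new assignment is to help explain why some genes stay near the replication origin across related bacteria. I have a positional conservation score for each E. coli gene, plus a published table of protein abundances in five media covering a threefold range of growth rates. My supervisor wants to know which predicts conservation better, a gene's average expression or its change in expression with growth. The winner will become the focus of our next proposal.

Five conditions from one laboratory can fix a mean reasonably well while leaving even a slope's sign doubtful. Noisy predictors look weak, so average expression could win unfairly.

Before comparing them, I will collect all suitable steady-state datasets, estimate log copy fraction's slope against growth rate within each, and merge each gene's slopes using inverse-variance weights, 1/SE². Then I will rerun the comparison on progressively larger random selections of conditions. If the slope's standardized coefficient is still growing when everything is included, I cannot yet declare it the loser.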